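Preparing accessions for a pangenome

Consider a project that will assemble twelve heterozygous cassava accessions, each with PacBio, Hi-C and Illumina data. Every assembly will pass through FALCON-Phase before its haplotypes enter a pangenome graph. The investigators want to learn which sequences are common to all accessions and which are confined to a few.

Phasing can itself create apparent absences. Default placement removes unaligned ends and can delete tens of megabases, some of it heterozygous. Because one cassava assembly is the whole basis for that estimate, assess each accession individually. Compare primary-plus-haplotig length and Merqury's heterozygous k-mers before and after phasing, using that accession's Illumina reads. Use unzip-style output, which avoids counting shared sequence twice. Where unique sequence disappears with the ends, edit coords2hp.py to preserve whole haplotigs and verify its recovery. Admit an accession to the graph only when its unique sequence is retained.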